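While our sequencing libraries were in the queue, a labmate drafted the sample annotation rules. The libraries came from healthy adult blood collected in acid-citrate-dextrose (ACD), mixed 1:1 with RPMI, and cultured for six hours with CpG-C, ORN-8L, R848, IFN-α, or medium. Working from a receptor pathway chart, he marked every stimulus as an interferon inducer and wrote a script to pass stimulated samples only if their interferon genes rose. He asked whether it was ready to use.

Change the expected program for CpG-C and ORN-8L to IL-1/NF-κB inflammation. Under these conditions, both oligonucleotides may give no evident interferon signature, so his script could discard two valid treatment groups. A receptor chart leaves out ligand chemistry and sample matrix. The small molecules R848 and R837 do induce interferon in such blood, so his R848 rule can stay, as can the IFN-α rule.

The script should compute two percentages per sample, each counting genes at least doubled relative to that donor's medium well. One covers IL1B, IL1A, IL6, TNF, CCL3, and NFKBIA. The other covers IFIT1, ISG15, MX1, and RSAD2. An oligonucleotide sample should not fail merely because the second is low.

I also told him that this pattern has limited support and that not every lab sees it. He should check ours by testing the stocks for endotoxin and running dose series in blood and mononuclear cells from shared donors. If the oligonucleotides induce interferon only in the isolated cells, while R848 and IFN-α work in blood, he should suspect the matrix.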